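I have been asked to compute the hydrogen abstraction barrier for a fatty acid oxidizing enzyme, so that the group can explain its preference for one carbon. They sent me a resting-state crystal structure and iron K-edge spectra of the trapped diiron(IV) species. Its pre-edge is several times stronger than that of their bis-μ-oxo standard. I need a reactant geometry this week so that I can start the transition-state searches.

Most people would start from a terminal oxo, given that peak. But a lopsided closed core can reach about four times the symmetric area too, so all my barriers could describe the wrong oxidant. That estimate rests on little modeling, and I'll check it in this site.

Computed areas cannot choose my reactant, so I'll request EXAFS and Mössbauer data first. A long Fe–Fe separation, upward of roughly 3.2 Å, with nearly equivalent irons favors starting open. Around 2.9 Å with widely separated isomer shifts favors starting closed. Until both agree, I'll carry both geometries.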